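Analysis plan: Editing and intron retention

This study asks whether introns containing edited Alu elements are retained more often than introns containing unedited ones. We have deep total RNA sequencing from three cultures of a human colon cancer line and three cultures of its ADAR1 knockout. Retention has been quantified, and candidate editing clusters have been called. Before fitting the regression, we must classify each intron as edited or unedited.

We will additionally sequence an ADAR1/ADAR2 double knockout. ADAR2 alone can maintain almost half of clustered Alu editing, chiefly in introns, so filtering against the ADAR1 knockout would put edited introns in our unedited group.

With E = G/(A+G), adequately covered clusters will count as edited when E falls at least 85% from wild type to double knockout. Unchanged clusters will count as false, and intermediate ones will be excluded. The single knockout will measure only ADAR1 dependence.

Because published findings vary, we will check our line's residual editing by comparing both knockouts.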